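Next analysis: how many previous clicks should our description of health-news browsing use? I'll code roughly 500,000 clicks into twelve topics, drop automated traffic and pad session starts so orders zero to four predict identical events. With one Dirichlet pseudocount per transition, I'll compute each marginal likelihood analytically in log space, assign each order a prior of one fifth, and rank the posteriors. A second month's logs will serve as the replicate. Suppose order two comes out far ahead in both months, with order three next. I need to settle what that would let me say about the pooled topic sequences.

Let's follow a click into the score. It becomes one of twelve topics, joins a count for its preceding context, and contributes to a marginal likelihood. Padding ensures that every order is scored on the same events.

Do equal priors favour complexity? Ignoring padding, we have 132 free parameters at order one, 1,584 at order two and about 19,000 at order three. Integrating over those parameters already charges for each context we have to learn. A modest additional prior penalty would not overturn a large lead, and order two beating three and four shows the built-in penalty working.

That penalty could instead hide weak longer dependence. We average roughly 3,500 clicks per context at order two, 290 at order three and 24 at order four, with many contexts much sparser. So our winner is the best supported at this data volume and with this prior.

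What gets left behind? We lose article detail and reader identity. Mixing readers with different tastes can make earlier clicks informative even if each reader follows a first-order chain. That could be substantial and would recur next month, but it is still real dependence in the pooled sequences we want to describe.

We can therefore use two previous clicks, and say that among orders zero to four, a second-order chain best describes the pooled twelve-topic sequences, reproducibly across two months. The penultimate click adds information beyond the last, while longer histories do not repay their complexity here. We would not claim that individual readers have a two-click memory.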